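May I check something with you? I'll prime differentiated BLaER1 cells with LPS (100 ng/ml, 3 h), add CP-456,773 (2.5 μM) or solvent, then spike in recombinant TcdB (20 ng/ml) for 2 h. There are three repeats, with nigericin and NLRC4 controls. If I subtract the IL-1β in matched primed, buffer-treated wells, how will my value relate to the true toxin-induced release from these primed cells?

Subtracting a primed control is simplest in mouse macrophages, where LPS builds up pro-IL-1β but releases almost none until a second stimulus arrives. The method relies on background release being either small or similar with and without that stimulus. Differentiated BLaER1 cells behave more like human monocytes, in which LPS alone can drive gradual, NLRP3-dependent secretion without pyroptosis. Their background may therefore be appreciable.

The first risk is that this background does not continue unchanged once toxin is added. Because TcdB is spiked in without a medium change, everything released during the three hours of priming is common to both wells and cancels. Only the last two hours can differ. If intoxicated cells die or divert their pro-IL-1β, the control will slightly overstate their LPS-driven secretion. However, TcdB needs time to enter and act, and the LPS route is slow compared with an inflammasome burst. As a rough illustration, if late background were a tenth of the toxin signal and half of it were lost, the shortfall would be about 5%. It would matter only if the toxin response were barely above background, and even then the difference would still measure the net effect of adding toxin.

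The second risk is that CP-456,773 lowers the background itself by blocking NLRP3. Subtracting a solvent control from inhibitor-treated wells would then exaggerate inhibition. Matched controls remove this problem, provided each arm uses its own primed, buffer-treated wells with the same inhibitor or solvent.

The subtracted value should therefore be a good estimate of the true toxin-induced release from these primed cells, with no substantial systematic bias expected. Any synergy with LPS properly belongs in that value, since the question concerns primed cells. Reporting the raw control values alongside the differences will show how large the correction was.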